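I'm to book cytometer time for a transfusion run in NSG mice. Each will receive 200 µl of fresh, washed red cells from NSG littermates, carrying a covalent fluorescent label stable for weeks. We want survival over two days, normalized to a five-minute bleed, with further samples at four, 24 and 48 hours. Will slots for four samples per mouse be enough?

Label loss is the obvious worry, but this label will far outlast the run.

More interesting is that my reference comes after the trigger. A brief response can unfold before observation starts and distort what follows. In monkey blood cells, for instance, a short burst of interferon can be missed if the cytokine is trapped for staining too late.

For that to spoil my schedule, a sizeable share of cells would have to leave the blood within minutes. Human cells do so in NSG mice, apparently by sequestration. With unwashed, leukocyte-enriched whole blood, five minutes is a trough, and normalized red cells tend to top 100% over 2–4 hours.

Mine, though, are fresh mouse cells from the same inbred strain. They mix quickly and stay circulating, so there is no comparable trough to map. I'll book four samples per mouse, set the five-minute value to 100%, and read survival from the other three.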